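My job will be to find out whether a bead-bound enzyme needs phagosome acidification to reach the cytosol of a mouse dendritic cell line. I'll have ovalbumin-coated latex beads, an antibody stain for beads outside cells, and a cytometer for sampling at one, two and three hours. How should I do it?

Surface-stuck beads are the usual objection, but the antibody lets me exclude them.

What concerns me is that testing necessity means removing something, and most tools only reduce it. The remainder then passes unnoticed because everyone believes it gone. Channel physiologists meet this in a CLC-0 mutant whose supposedly disabled slow gate keeps closing, contaminating measurements of the fast gate.

Bafilomycin A1, my first instinct, could be my version of that mutant. If it spared a little acidification, escape might carry on and I'd wrongly call it pH-independent.

Indeed, 0.5 µM can leave dendritic phagosomes acidifying slightly, which probably accounts for escape that resists it but yields to ammonium chloride. Experience elsewhere is inconsistent, so I need my own measurement. I'll read matched pHrodo beads at the start and at each sampling, in live, chilled cells. Escape gets three arms: vehicle, bafilomycin, and continuous ammonium chloride at the minimum that flattens the pH signal, checked for reporter interference. A bafilomycin null earns only "strong acidification is not required". I'll drop the word "strong" only if escape also survives confirmed neutralisation by the base.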